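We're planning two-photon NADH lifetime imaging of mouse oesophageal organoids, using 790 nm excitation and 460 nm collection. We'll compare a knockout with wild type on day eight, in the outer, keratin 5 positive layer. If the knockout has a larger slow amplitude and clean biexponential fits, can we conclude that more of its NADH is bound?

You would be assuming that two genotypes have the same background. Whatever else registers in a channel is scored as the target, and a mutation can change it. Mutant bacterial spores nearly devoid of dipicolinic acid can look normal by ultraviolet absorbance, because something unidentified absorbs in its place.

Your likely impostor is keratin. In skin keratinocytes, its 1.5 ns fluorescence blends into the bound NADH component without spoiling the fit. If organoids behave similarly, extra keratin alone could produce your result.

Interference increases steeply from around 780 nm, so acquire at 720–750 nm. Scan excitation from 725 to 810 nm in both genotypes and in fibroblasts, where lengthening toward 1.5 ns only in organoids would implicate keratin. Compare keratin abundance by immunoblot too. Until then, claim only a larger slow component.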